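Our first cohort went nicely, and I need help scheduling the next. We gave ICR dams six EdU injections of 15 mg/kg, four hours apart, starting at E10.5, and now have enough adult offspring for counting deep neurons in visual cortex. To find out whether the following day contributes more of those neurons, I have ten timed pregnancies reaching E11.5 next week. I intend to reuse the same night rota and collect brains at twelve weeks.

Please change the rota before committing those dams. A regimen that most pups survive at E10.5–E11.5 can lose nearly all of them when started one day later, through stillbirth or maternal abandonment. Matching schedules would then leave you nothing to compare.

Keep 15 mg/kg intraperitoneally, but inject at 12:00 on E11.5, then at 18:00, 00:00 and 06:00, with plug-day noon defined as E0.5. That lowers the total from 90 to 60 mg/kg. Avoid simply shrinking each dose on the old rota. Drug toxicity and handling stress have not been disentangled, so that fix is untested.

Start with a couple of dams and watch delivery and nursing before treating later matings, since survival on four injections is poorly quantified. Space injections further apart and give fewer if many pups die. Include a single-injection litter for comparison at birth, when you should see around fivefold denser subplate labeling with four injections.

At twelve weeks, score the percentage of NeuN-positive cells carrying EdU at matched rostrocaudal levels. State that the schedules differed and that inherited label can make the cohorts overlap.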